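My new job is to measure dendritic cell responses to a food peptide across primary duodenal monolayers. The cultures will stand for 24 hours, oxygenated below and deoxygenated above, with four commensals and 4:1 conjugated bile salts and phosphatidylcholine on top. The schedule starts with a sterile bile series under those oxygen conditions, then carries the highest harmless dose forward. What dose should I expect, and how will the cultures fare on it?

The dose gets picked in one environment and used in a richer one. Sensitivity measured in stripped-down surroundings often overstates sensitivity in fuller ones. I remember that targocil halts Staphylococcus aureus in broth, yet far more of it can fail to stop the wall polymer it targets from building up in serum. That is unexplained, so I can borrow only the pattern.

Here the omission is the commensals. Sterile hypoxic monolayers can die extensively at the fasted level of 4 mM, so I expect the series to push me lower. Less bile may then permit overgrowth, leakage and raised cytokines, obscuring any response to the peptide.

I could not have deduced the next fact: bile alone and commensals alone can each destroy this epithelium, whereas together they leave it whole. The mechanism is unsettled and the evidence slim, so my donor and consortium need their own test.

I'll rewrite the pilot to include dendritic cells and the intended inoculum at 0, 2, 4 and 8 mM, keeping sterile counterparts purely for interpretation. Combined wells must match hypoxic wells with neither addition, within replicate variation, for viability and Lucifer Yellow leakage. I'll carry forward the passing dose closest to 4 mM, however bad the single-component wells look.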